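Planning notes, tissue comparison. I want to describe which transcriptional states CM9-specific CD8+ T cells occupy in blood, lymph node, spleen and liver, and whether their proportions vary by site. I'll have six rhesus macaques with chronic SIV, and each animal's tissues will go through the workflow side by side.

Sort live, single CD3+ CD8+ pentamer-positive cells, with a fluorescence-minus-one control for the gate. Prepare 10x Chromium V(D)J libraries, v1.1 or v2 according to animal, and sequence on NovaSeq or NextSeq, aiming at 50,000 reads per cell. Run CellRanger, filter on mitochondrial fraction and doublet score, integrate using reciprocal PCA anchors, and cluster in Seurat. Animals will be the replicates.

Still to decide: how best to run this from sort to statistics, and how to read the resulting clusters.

Following a cell from the animal, I first see it lost or altered during dissociation. Liver digestion could induce FOS, JUN and heat-shock genes, enough to create a cluster, and trapped blood could dilute resident cells. Pentamer binding can also signal, though cold, uniform staining should keep that small.

Next, its RNA meets different kits and sequencers. Could cells cluster by processing? Kit sensitivity does differ, but each animal's tissues share a workflow, so that difference falls between animals. To fake a site effect, it would have to distort tissues differently and consistently despite integration. I think that unlikely, and the sequencer should matter even less.

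I would therefore proceed. I'd confirm Mamu-A*01, perfuse the liver, dissociate briefly, sort cold, and make 5′ expression libraries alongside V(D)J, sequencing each animal's tissues together. I'd check mitochondrial filtering losses by tissue, exclude TCR genes from the variable features, and integrate by animal. Then I'd compare cluster proportions with a beta-binomial model including tissue and animal, and test expression on uncorrected pseudobulk counts. I'd read clusters recurring across animals and kits as real states, treat stress-dominated ones as probable handling effects, and use shared clonotypes to link sites.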